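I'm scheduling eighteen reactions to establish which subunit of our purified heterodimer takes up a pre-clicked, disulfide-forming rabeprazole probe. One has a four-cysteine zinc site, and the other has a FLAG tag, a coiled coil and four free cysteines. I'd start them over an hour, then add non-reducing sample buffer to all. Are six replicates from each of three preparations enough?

The waiting matters more than the number. Your samples can rearrange between labelling and reading, and a signal that survives rearrangement no longer vouches for the original state. Injured nerve terminals show this: their shattered filaments can still stain, so counting stained terminals overstates how many are intact.

Your fluorescence can also outlive its site, and can move as well. The partner's thiols, along with ligands released as zinc leaves, can cleave or take over the disulfide. Your earliest tubes would have longest to shift signal away from the true target, and replication would only make a biased average more precise.

Keep N-ethylmaleimide in every reaction, and time each tube separately. Free thiols get capped, whereas zinc-bound cysteines mostly remain available to the probe. Give 10 µL of 0.2 mg/mL protein ten minutes with 10 µL of fresh 40 mM N-ethylmaleimide, then add 10 µL of 3 µM probe. Three preparations are a reasonable start, staggered so that each tube gets sample buffer after 2.5 minutes of labelling.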